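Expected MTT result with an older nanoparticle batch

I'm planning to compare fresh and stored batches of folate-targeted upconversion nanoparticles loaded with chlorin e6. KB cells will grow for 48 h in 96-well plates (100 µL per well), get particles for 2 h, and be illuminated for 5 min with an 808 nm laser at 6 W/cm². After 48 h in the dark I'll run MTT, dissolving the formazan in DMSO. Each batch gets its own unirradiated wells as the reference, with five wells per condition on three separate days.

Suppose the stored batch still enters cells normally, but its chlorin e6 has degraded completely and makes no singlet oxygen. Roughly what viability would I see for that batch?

Without singlet oxygen, any loss of viability relative to unirradiated wells must come from another effect of illumination. The usual light-versus-dark comparison was developed for molecular photosensitisers under weak visible light, and it assumes that neither medium nor drug heats appreciably. At 6 W/cm², that assumption needs checking.

Water absorbs weakly at 808 nm, roughly 0.02 per centimetre. A well of 0.32 cm² receives about 1.9 W, and its 3 mm of medium absorbs about 0.6%, or 3.5 J over five minutes. That would warm 100 µL by roughly 8 °C with no heat loss, and more realistically by a few degrees. Substantial killing within five minutes needs temperatures in the upper forties or above, so medium heating is unlikely to suffice. At 980 nm, where water absorbs about twenty times more, the answer would differ.

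The particles also differ from molecular dyes in converting some near-infrared light to heat. However, lanthanide absorption is weak, and at ordinary culture doses it should add little to that of the water. Degraded chlorin is not expected to absorb appreciably at 808 nm either. Any dark toxicity or particle interference with MTT is shared by the batch's own reference wells and should largely cancel.

The stored batch should therefore read close to 100% viability, roughly 90 to 100% of its unirradiated reference. Irradiated wells without particles would confirm that heating is negligible in this particular setup.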